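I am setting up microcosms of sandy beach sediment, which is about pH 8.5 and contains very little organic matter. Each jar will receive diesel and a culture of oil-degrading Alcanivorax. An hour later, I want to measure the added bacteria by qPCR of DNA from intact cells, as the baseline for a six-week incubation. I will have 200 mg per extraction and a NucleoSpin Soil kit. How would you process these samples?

Your sand is alkaline and poor in organic matter, which makes me wary of putting it in the bead tube. In one such sediment, and possibly others, separating the cells and then lysing them with the solids recovers under 1% of the added bacteria's DNA. Lysing only the separated cells does better there. Averaged over soil, compost, sludge and sediment, it also gives roughly two to four times the intracellular DNA from freshly added bacteria that whole-sample lysis does.

Use this procedure, with every spin at 4 °C.

1. Combine 200 mg of sediment with 800 µL of 0.12 M Na2HPO4 (pH 8) and 50 mg of acid-washed polyvinylpolypyrrolidone.
2. Mix for 5 minutes, rest on ice for 3 minutes, and mix for another 5.
3. Spin at 500×g for 10 minutes and save the supernatant.
4. Repeat the wash and spin twice, using 400 µL of buffer each time.
5. Pool the supernatants and spin at 10,000×g for 30 minutes.
6. Bead-beat only this pellet, then finish with your kit.

Much of the DNA will still be missed, so report your baseline as recovered copies. A few percent of any free DNA will also carry over into the cell fraction.

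Not every lab sees the same benefit, and diesel-laden sand needs its own check. Before starting, run triplicates of the pellet alone, the pellet with its solids, and sediment lysed whole. Wash that last set first so that extracellular DNA does not inflate it. Measure native 16S by qPCR, including a dilution to reveal inhibition. This matters for week six too, because the gain has not been established for resident cells, which may be harder to wash off.

If either separated version beats whole lysis, use the better one throughout the incubation. If neither does, run the series with whole lysis.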